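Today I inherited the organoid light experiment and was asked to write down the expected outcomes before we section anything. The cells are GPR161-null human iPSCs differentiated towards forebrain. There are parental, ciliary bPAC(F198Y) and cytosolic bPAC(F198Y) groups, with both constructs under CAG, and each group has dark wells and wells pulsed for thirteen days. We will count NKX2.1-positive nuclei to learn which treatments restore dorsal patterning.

First, I must list the illuminated cytosolic group as an active treatment. Going by location, I would have predicted that it stays ventral, but prolonged cAMP elevation dorsalises this mutant from either compartment, just as forskolin does. My prediction is therefore high NKX2.1 in the parent, similar or slightly lower in the dark bPAC wells, and low in both lit bPAC groups. The evidence is too thin to promise equal effects, so I will calculate dark minus light for each construct and compare those drops with a confidence interval.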